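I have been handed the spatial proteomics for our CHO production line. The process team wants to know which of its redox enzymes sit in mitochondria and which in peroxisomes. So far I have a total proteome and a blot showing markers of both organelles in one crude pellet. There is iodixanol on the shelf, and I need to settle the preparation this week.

I need distinct profiles, which impure pellets can provide. Stepped pelleting can beat 8–18% iodixanol for this pair, probably because sedimentation scales with diameter squared. I'll lyse gently, clear at 200 × g, collect nine pellets up to 120,000 × g plus supernatant, and normalise each protein's profile to sum to one. I'll watch peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion most closely. Evidence is thin and laboratories differ (pre-pelleted mouse liver peroxisomes band cleanly below mitochondria in denser gradients), so I'll blot pilot fractions for both organelles first.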